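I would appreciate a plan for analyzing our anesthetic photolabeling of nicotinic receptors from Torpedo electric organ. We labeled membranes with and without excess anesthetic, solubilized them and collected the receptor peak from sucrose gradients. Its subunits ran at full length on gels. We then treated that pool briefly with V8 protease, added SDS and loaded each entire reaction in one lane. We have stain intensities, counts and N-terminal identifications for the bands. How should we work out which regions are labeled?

The order of your steps decides whether the peak is enough. When a complex is cut before solubilization and centrifugation, a labeled domain may detach and stay high in the gradient, escaping an analysis of the peak. Your receptor went through the gradient with its subunits intact, and everything produced by the later digestion went onto the gel. That bias does not arise, so use the lanes you have.

For each identified receptor band, divide counts by stain intensity, then subtract the corresponding ratio from the sample with excess anesthetic. This gives specific labeling per unit protein mass. If you want shares, take the difference in counts at matched loading and divide it by the sum of those differences over all receptor bands.

Next, place labeled and unlabeled fragments along each subunit, keeping partial digestion products with their precursors. Unlabeled overlaps help narrow the labeled stretch, although C-terminal ends inferred from mobility are approximate. Report these as regions of competable labeling. Their intensities depend partly on crosslinking efficiency and do not give affinity or site number.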